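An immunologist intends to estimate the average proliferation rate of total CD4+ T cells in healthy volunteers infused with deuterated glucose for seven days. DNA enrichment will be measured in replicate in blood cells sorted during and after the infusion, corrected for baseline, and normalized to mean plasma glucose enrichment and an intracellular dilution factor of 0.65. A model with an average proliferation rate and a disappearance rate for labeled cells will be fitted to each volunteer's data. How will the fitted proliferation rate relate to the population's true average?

Deuterium from glucose enters the deoxyribose of newly synthesized DNA. After normalization to precursor enrichment, the fraction of labeled DNA rises during infusion as (p/d)(1 − exp(−dt)). The initial slope, p, is the average proliferation rate of all cells, whereas d describes the loss of labeled cells, which are biased toward faster turnover.

Saturation would matter if much of the division occurred in a subset that replaced itself within a few days. In healthy people, however, naive CD4+ cells turn over across years and most memory cells across weeks to months. Even a subset turning over at roughly 5% per day would be only about 30% labeled by day seven, around 15% below a straight-line prediction. The disappearance term, constrained by samples during and after infusion, accounts for most of that curvature, leaving little bias.

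The fitted proliferation rate should therefore closely approximate the true average for total blood CD4+ T cells, within measurement and normalization error. It will usually be lower than the fitted disappearance rate, even with stable cell numbers.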